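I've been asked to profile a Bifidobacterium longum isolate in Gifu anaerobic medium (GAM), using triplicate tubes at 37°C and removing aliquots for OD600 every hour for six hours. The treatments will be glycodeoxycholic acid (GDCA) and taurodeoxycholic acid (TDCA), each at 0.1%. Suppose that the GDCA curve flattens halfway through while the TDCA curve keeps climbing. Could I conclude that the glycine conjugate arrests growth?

That inference treats a late aliquot as the same kind of sample as an early one. Whenever a supplement can alter the medium itself during incubation, a bend in a curve has two possible sources: the cells have changed, or the material no longer gives a fair sample. Replicates can't separate these, since they all share the recipe.

My recipe is one that has given trouble with lactobacilli. If it does so here, I could credit GDCA with arresting growth when I had merely stopped collecting cells properly. I can't assume that the error would be downward, either. Plating the aliquots wouldn't help, because the counts would come from the same doubtful samples.

The trouble is that GAM with 0.1% GDCA can slowly solidify. TDCA remains workable at 0.1% despite the shared deoxycholate core, so its good behaviour would vouch for nothing. With only one report and no known mechanism, this is just a suspicion for Bifidobacterium, but I couldn't draw the conclusion without checking.

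I'll run inoculated and sterile tubes for six hours, tipping and pipetting them hourly. GDCA will go in at 0.05%, the level that allows the lactobacillus assay, and I'll add TDCA at about 1 mM to match it. I'll interpret a plateau only in cultures that flow freely to the end.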